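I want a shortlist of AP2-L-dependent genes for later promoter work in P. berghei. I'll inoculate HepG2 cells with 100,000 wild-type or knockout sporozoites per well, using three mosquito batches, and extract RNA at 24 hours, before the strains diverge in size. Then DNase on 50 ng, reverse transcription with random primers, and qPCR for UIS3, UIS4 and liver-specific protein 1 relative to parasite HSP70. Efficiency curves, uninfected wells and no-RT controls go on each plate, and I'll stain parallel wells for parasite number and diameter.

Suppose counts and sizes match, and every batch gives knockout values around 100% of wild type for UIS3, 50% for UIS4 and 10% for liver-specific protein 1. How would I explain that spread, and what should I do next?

The spread would mean that these genes depend on AP2-L to different degrees at 24 hours. Liver-specific protein 1 is strongly dependent, UIS4 is partly dependent, and UIS3 shows no detectable dependence. Put liver-specific protein 1 first on the shortlist and UIS4 second, and keep UIS3 as an unaffected comparison.

Matching counts and diameters argue against fewer or smaller parasites as the cause, and agreement across three mosquito batches makes a poor sporozoite preparation unlikely. Could the knockout have changed HSP70 itself? That would multiply all three ratios by the same factor, so it could not produce a tenfold difference between targets. To explain away even the UIS4 result, HSP70 would have to double while UIS3 happened to double with it. UIS3 sitting at 100% is much more simply explained by both being steady, so the normalisation is reasonable.

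The likely biology is that UIS3 and UIS4, which are already transcribed in sporozoites, rely wholly or partly on other regulators, while liver-specific protein 1 is switched on during liver development and needs AP2-L for most of that induction.

Next, clone the upstream regions of the two candidates and UIS3 into reporters, and compare their activity in wild-type and knockout parasites at 24 hours. Use truncations and motif mutations to locate the responsive sequence, then ChIP-qPCR with tagged AP2-L to learn whether the regulation is direct.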